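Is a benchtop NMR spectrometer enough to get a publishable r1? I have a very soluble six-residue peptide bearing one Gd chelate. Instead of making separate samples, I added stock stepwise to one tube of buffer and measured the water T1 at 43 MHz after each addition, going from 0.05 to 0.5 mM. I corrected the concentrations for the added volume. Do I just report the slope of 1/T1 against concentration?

The instrument is fine, but widen the titration to roughly 0.02–2.5 mM first. Even very soluble peptides can apparently cluster, slowing rotation and perhaps doubling r1, while a short series still looks straight.

After each addition, calculate r1 = (1/T1 − 1/T1 of buffer)/c. Repeat the buffer and earliest readings, then plot r1 against log c. If it stays level, publish your slope. If it rises, publish the curve and give any low-concentration plateau as the unassociated value. Few peptides have been examined this way, so yours may go either way.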